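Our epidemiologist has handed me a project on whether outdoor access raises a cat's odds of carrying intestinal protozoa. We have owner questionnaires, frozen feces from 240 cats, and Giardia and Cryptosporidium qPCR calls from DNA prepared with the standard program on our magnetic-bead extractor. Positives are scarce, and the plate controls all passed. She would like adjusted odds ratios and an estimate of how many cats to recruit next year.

Both answers depend on the negatives being real. Direct extracts of cat feces can be inhibited almost across the board, even when plate controls pass. Missed infections would lower prevalence, distort the recruitment estimate, and could bias the odds ratios either way if inhibition varies with lifestyle. Regression cannot recover them.

First I'll add a fixed amount of control DNA, with a target absent from the extracts, to extract reactions and water reactions. ΔCt is the extract Ct minus that run's mean water Ct, and percent recovery is about 100 × 2^(−ΔCt). Above 1 means inhibition, and above 3 means strong inhibition.

If the extracts are delayed, my main remedy is a solvent wash before lysis, which should win back around three to four cycles. It removes lipids and should leave most DNA with the solids. In the hood, using chloroform-resistant tubes, I will do the following.

1. I'll homogenize each specimen and weigh 100 mg.
2. I'll add 1 mL of chloroform:methanol, 2:1 by volume, mix hard for 30 seconds, and vortex for 10.
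3. I'll centrifuge at 2,000 rpm for 5 minutes, adjusting if separation is poor.
4. I'll remove both liquid phases to halogenated waste and save every solid, including interface material.
5. I'll dry the solids at 40°C for 10 minutes, longer if solvent lingers, and run the usual extraction.

Support comes from a single platform, with no comparison against bead beating or inhibitor-removal buffers. Freezing also ruptures trophozoites, and the wash is unproven afterward. I'll therefore pilot paired frozen aliquots, requiring lower ΔCt and known positives that amplify at least as early, because the spike cannot show template loss.

If that succeeds, I'll redo all specimens, firm or loose. Many may remain strongly inhibited, and I'll dilute or repurify those before scoring them negative. Then I can fit the model.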